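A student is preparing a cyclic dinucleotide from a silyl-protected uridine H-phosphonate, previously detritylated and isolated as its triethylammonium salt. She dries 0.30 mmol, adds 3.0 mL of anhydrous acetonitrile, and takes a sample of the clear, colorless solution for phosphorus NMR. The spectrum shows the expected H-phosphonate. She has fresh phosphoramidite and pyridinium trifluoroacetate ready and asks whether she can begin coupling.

Question 1. When would an already detritylated salt need further treatment before coupling?

It needs attention when it dissolves poorly in acetonitrile, since adding more activator or a different one does not solve that problem. Treatment with dichloroacetic acid and then pyridine, followed by evaporation without washing, can improve solubility and allow coupling without added activator.

Question 2. Does that concern apply to her flask?

It does not. Her 0.30 mmol gives a clear solution in 3.0 mL, so the salt already dissolves at 0.1 M, the coupling concentration. She can proceed with her ordinary activator.

Question 3. How should she run and check the reaction?

She should add her usual charge of pyridinium trifluoroacetate and 1.3 equivalents of amidite under dry conditions, starting with a small portion as for any new substrate. After about 10 minutes, she should look for the phosphite triester near 140 ppm and retained H-phosphonate near 0–6 ppm. She can then oxidize with 3 equivalents of tert-butyl hydroperoxide for 30 minutes and continue toward cyclization.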